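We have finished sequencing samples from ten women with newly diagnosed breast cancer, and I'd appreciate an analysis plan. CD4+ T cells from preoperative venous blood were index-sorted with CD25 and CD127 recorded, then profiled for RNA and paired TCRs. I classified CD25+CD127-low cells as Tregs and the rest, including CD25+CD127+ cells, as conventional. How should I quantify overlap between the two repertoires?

Your two groups are appropriate. Counting CD25+CD127+ cells as conventional becomes a concern inside breast tumor tissue, where they can resemble activated Tregs and share their clones, inflating apparent overlap between lineages. Your cells came from blood, where this population consists mostly of conventional memory or activated cells, so keep the standard assignment.

After routine removal of doublets and poor-quality cells, confirm that your Treg gate is enriched for FOXP3. Define clones by matching paired TCR sequences within each woman, and convert counts to frequencies separately for her Tregs and conventional cells.

Calculate Morisita–Horn similarity as 2Σ(rᵢcᵢ)/(Σrᵢ² + Σcᵢ²), where rᵢ and cᵢ are the regulatory and conventional frequencies of clone i. Zero means no observed sharing, and one means identical frequencies. Also add up the within-Treg frequencies of shared clones.

Report each woman's values with her cell counts, since blood repertoires are diverse and small samples miss shared clones. Finally, compare any clone that is abundant in one group and barely present in the other with your measured sort impurity.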